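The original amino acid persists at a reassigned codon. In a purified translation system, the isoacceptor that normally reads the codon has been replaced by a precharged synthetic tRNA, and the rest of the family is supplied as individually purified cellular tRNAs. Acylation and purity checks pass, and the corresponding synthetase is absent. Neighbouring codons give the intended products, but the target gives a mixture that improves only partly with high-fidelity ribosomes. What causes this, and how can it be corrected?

Most likely, a cellular isoacceptor is outcompeting the synthetic tRNA, probably because its modifications improve ribosome and EF-Tu interactions. Modified wobble uridines can read three or even all four codons in a family, but other native tRNAs can invade too, especially at A-ending codons. High-fidelity S12 ribosomes reject third-position G:A pairs (anticodon base first), yet still admit C:A and expanded uridine wobble. With the synthetase absent, this assumes the cellular tRNAs went in charged. If they didn't, look first for residual charging activity.

1. Even the competition by using transcripts for the whole family, since replacing only the broad wobble readers can leave other invaders. Keep the high-fidelity ribosomes, as transcripts also misread on ordinary ones. If you must retain native tRNAs, identify the competitor by omitting each in turn, using a reporter containing only the target codon from that family. Confirm by charging the suspect with isotopically labelled amino acid. Replace it with an unmodified transcript, ideally with a more restrictive anticodon, or lower its concentration while raising the synthetic tRNA two- to fourfold.

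2. The synthetic tRNA may also compete poorly or run out. If the mixture worsens over a 5, 15 and 30 minute time course, stop earlier or reduce the mRNA. If the monomer is delivered poorly, use a tRNA body that binds EF-Tu more tightly.

3. Trace synthetase in the ribosomes or factors could recharge the synthetic tRNA. Add labelled free amino acid in a separate reaction. If the label appears in the product, use a specific synthetase inhibitor or cleaner components.

Recheck the target and neighbouring codons after each change, as even transcripts may not split cleanly. If the overlap persists, move the monomer to the least contested codon, or drop the offending isoacceptor and recode the template without its codons.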